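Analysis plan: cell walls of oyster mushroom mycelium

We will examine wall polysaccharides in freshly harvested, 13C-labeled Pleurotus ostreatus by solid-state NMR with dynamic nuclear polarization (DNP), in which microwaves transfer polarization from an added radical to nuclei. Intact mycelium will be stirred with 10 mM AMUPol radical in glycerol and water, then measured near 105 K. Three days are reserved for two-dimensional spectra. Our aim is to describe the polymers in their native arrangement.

A short test will determine the preparation before the long runs begin. Previously frozen, dialyzed Aspergillus fumigatus mycelium gains no signal from DNP after simple mixing, but gains about thirtyfold after grinding in the radical solution. Whether fresh Pleurotus shares this requirement is unsettled. If it does, stirring would leave us with three days of unenhanced spectra.

We will record one-dimensional carbon cross-polarization spectra of a stirred portion with microwaves on and off, holding everything else constant. Enhancement will be calculated as the on intensity divided by the off intensity at 99–105 ppm, where wall sugars do not overlap with glycerol.

If it is poor, we will grind a matched portion in radical solution for 10–15 minutes and remeasure. Because grinding could damage the wall, we will also compare conventional spectra before and after for shifted or broadened peaks. Persistently poor enhancement will prompt a test of the radical stock and microwaves on a standard.

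The three days will go to the gentlest preparation that gives enough wall signal, with grinding omitted if stirring suffices.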